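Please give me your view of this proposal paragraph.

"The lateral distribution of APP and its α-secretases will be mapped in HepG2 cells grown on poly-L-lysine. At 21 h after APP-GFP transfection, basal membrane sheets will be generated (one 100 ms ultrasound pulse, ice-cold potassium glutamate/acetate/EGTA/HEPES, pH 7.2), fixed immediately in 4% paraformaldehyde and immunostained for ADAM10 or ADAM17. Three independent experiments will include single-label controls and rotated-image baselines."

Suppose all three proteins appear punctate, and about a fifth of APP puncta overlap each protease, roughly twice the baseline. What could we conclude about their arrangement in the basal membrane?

Let's picture ourselves as an APP molecule in the basal membrane. We spend hours in a living cell, meet cold buffer, lose the cell above us in a tenth of a second, and then meet fixative. Could that pulse change our neighbours? Shear tears away the upper cell, while our membrane stays attached to the poly-L-lysine. Cold slows diffusion and largely stops trafficking, and fixation begins immediately. To create the overlap, the pulse would have to sort proteins into shared sites across many intact sheets, which is unlikely. Even if it impaired protease activity, we are measuring position, and that does not require a working enzyme.

Next we wait through staining. Paraformaldehyde leaves some membrane proteins slightly mobile, so antibodies can tighten small clusters. That limits what we say about punctum size. However, APP is seen through GFP, and antibodies against a protease have no evident reason to drag it towards otherwise unrelated APP spots. Single-label controls cover bleed-through, and rotation estimates chance overlap, provided we compare regions within continuous membrane.

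Finally, what does sharing a spot mean for us? With conventional optics, our neighbour could be roughly 200 nm away, far beyond touching distance. We are also overexpressed, and if the GFP is on our cytoplasmic tail, it stays behind after shedding. Some puncta may therefore include cleaved stubs. These points limit claims about enzyme and substrate engagement, but leave the spatial observation intact.

We can conclude that APP-GFP and both proteases are unevenly distributed in the basal membrane, with a modest, above-chance association between APP-GFP and each protease. About 20% overlap against 10% expected gives an excess of roughly ten percentage points, while most APP puncta lack the stained protease at that moment. Neither protease is evidently preferred. The paragraph is sound for this mapping purpose, although it would not establish binding, cleavage or whether both proteases occupy the same APP puncta.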